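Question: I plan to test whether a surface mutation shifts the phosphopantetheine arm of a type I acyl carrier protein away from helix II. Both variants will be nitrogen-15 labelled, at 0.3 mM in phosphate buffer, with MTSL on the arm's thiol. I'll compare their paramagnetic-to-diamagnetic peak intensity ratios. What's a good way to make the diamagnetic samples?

Best answer: Your probe hangs on a flexible tether, and the control has to move just as it does. A tethered group meets its carrier constantly, so a little extra bulk or greasiness can create a lasting contact. Peptide engineers run into something related when a FLAG tag stops a ring-forming enzyme from modifying its substrate, possibly through charge, although an HA tag is tolerated. Supposedly equivalent attachments needn't be interchangeable.

Your tempting equivalent is ATSL, the acetylated analogue of MTSL. It can restrict this arm and produce two long-lived states, probably docked on the surface. The peaks you most need then split, despite a single mass. Taking one component inflates the ratio roughly twofold, so if only your mutant splits, you could announce a retreat from helix II that never occurs. How widely this happens is unknown.

Make each MTSL sample its own reference. Finish its paramagnetic measurements, add fivefold excess ascorbic acid from a 200 mM stock, and leave it for two hours at 25 °C. Don't substitute DTT or TCEP, which remove the label. Check the pH, and repeat the measurements once the bleached peaks have returned and stopped growing. Accept each reference only if it has single peaks close to those of that variant's holo form.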